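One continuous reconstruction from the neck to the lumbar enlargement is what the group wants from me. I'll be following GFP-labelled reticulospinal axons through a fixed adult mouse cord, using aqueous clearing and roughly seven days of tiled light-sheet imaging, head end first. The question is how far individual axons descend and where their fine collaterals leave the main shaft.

An axon that becomes too dim to follow looks like an axon that ends. In plain medium, the cord's GFP will have faded by the time I reach lumbar levels, so my traces could stop short. With 1% (w/w) EDTP, or Quadrol, signal in cleared mouse cord looks even across a week.

That settles my medium. I'll delipidate, then include EDTP in the matching solution (by weight, 25% urea, 22.5% each sucrose and antipyrine, and 10% triethanolamine). I'll embed in 2% agarose prepared with that supplemented solution and scan with gentle illumination.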